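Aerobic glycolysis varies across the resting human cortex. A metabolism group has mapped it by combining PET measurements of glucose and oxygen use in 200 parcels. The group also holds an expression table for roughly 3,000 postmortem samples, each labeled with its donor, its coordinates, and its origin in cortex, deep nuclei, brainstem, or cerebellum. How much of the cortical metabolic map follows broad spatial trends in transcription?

Begin with a working model in which each sample's expression depends on its position along a few brain-wide axes:

X = TPᵀ + E.

Here X is centered expression, T holds the scores along the axes, P holds gene loadings, and E is everything else. The axes may be developmental, although that is an interpretation.

If Y holds position and E is unrelated to position, then XᵀY ≈ P(TᵀY). The axes are therefore easiest to recover from samples whose scores vary widely with location. Cortex is comparatively uniform, so selecting it first weakens this signal. The large contrasts with other structures, which look like contamination, can help identify the axes. It follows that we should learn gene weights from the whole brain and select cortex afterward.

1. Remove donor effects across structures jointly. Normalizing each structure separately would subtract the contrasts just shown to be useful.
2. Set Y to standardized (|x|, y, z), which pools the hemispheres.
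3. Seek unit vectors w and c maximizing cov(Xw, Yc), remove the fitted component, and repeat. This is partial least squares.
4. Choose the component count, usually about three, by repeated tenfold cross-validation of coordinate prediction on 70% of samples. Test on the remainder, and also hold out whole donors.
5. Refit on everything to obtain the rotation matrix R and scores T = XR. Look for rostral-caudal, dorsal-ventral, and medial-lateral patterns.
6. Take the cortical scores and interpolate them onto the surface by distance weighting, tuning the smoothing on held-out scores. Average within the 200 PET parcels.
7. Fit glycolysis = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error. Apply spin tests and compare with coordinates alone, since smooth maps can agree merely through position.

This argument does not guarantee a gain, and empirical support comes from a single atlas, where sample count may contribute. Repeat the fit within cortex and bootstrap the R² difference. The reasoning also depends on Y guiding the fit, so it establishes nothing for PCA.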